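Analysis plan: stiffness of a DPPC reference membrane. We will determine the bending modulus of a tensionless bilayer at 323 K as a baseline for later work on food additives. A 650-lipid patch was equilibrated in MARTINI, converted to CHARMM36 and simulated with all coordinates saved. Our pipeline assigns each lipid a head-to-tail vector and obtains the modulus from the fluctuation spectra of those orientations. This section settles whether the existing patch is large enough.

The modulus here comes from lipid orientations, whose spectra remain usable at relatively high wavevectors. A box inherited from MARTINI can be too small when the fit uses height correlations between leaflets, because that coupling fades at a lower wavevector in CHARMM36. Our pipeline does not rely on it, and about 650 lipids is a reasonable size for tilt-spectrum analysis. We will therefore analyze the existing trajectory as usual, check convergence across time blocks, and report our definitions of the surface and tilt fields, since these affect the result.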